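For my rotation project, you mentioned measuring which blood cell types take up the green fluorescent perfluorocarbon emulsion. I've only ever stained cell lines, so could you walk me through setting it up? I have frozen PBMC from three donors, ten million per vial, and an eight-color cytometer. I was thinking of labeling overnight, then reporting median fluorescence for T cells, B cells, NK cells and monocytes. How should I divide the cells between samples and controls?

I'd split each donor into three cultures: overnight label, no label, and a brief exposure control. Expect six to eight million live cells per vial, and try one donor first.

Thaw into warm RPMI with 10% serum, wash, rest for one to two hours, and count. Then allocate:

- Two million for overnight labeling, in duplicate wells. Use the lab's usual dose, or start around 2.5 mg/mL for 18 hours.
- Two million without emulsion, also in duplicate. Stained with the full panel, these give each cell type's green background and baseline frequency.
- One million cultured alongside, then given emulsion on ice just before washing, to estimate surface sticking and carryover.
- The remainder for unstained cells, an emulsion-only compensation control, and a viability control containing half heat-killed cells. Use beads for antibody compensation.

Culture at one to two million per mL in low-attachment plates. Harvest with cold PBS containing 2 mM EDTA and check the wells afterward. Even in these plates, labeling can cut the CD14 positive fraction roughly tenfold, possibly through sticking or CD14 internalization. Your conditions may differ, so compare monocyte yields with and without label. If many are lost, the rest may be unrepresentative.

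Wash three times at 300 to 400 g for five minutes. Stain with a fixable viability dye in plain PBS for 20 minutes, wash, and add human Fc block for ten minutes, since monocytes bind antibodies nonspecifically. Add antibodies for 25 minutes, cold and dark, then wash twice.

If your lasers allow, use CD3 BV421, CD19 PE-Cy7, CD56 APC, CD14 BV510 and a near-infrared viability dye, plus CD33 PerCP-Cy5.5 to catch monocytes with dim CD14. Leave FITC for the emulsion and PE empty, because bright green spills into it. Set the green voltage so labeled monocytes, probably your brightest cells, stay on scale.

Until you have pilot data, plan on one twentieth of the no-label monocyte frequency. At a 6% baseline, 1,000 monocytes takes about 330,000 live singlets, so stain each whole well and stop on the monocyte count. Gate monocytes first, then T cells, B cells and CD3 negative, CD56 positive NK cells. Report each population's median minus its own no-label median, plus percent positive, showing donors individually. Flow measures cell-associated label, so add confocal imaging if you need to show that it's inside.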